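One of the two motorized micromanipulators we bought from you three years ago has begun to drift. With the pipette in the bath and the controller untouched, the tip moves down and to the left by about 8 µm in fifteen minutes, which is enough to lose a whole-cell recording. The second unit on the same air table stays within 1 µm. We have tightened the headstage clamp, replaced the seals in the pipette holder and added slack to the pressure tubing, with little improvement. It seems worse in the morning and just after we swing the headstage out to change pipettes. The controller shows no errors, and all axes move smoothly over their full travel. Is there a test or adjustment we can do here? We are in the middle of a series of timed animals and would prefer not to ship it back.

The likeliest cause is the swing-out mechanism settling after you return it, either because it is not fully seated or because the headstage cable pulls on it. Temperature is next, given the worse mornings. Both can usually be fixed on your rig.

Clean the mating surfaces at the stop, check that the lock engages fully, and snug the mounting screws as the manual describes. Secure the headstage cable with a loose loop that stays slack in both positions. Power up an hour early, and shield the unit from vents and lamps.

To separate the causes, track a dry pipette for fifteen minutes after warm-up without touching anything, then repeat after swinging out and back. Drift only after swinging implicates the pivot or cable. Repeat untouched on a cold morning with a thermometer alongside to test temperature. If it drifts throughout, exchange the headstages and holders between units, then the controllers with the power off, and see which part the drift follows.

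For your timed animals, use the stable unit for the critical recording, and change pipettes on the other by motorized retraction if clearance allows. Let it settle for five minutes before approaching.

If the drift stays with the manipulator, it may need servicing, so please leave the internal adjustments alone. Send us the serial number and your measurements, and ask about a loan unit or service after your series.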